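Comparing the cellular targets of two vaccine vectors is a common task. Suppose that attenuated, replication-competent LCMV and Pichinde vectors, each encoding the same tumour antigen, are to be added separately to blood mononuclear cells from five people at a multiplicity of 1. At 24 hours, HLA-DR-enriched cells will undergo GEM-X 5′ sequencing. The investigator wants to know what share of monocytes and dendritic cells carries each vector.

Neither vector's RNA is polyadenylated, which tempts investigators to redesign the priming. Nevertheless, the supplied oligo-dT detects it in about a third of monocytes, varying widely between donors. Custom primers might raise sensitivity, but mapping does not require them.

Extend the human reference with each vector's four genes and transgene, since unlisted genes go uncounted. Verify that donor-matched mocks are negative, and assess background in empty droplets and lymphocytes from exposed cultures. Because detection does not establish productive infection, use the standard kit and report the RNA-positive fraction for each donor, vector and cell type.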